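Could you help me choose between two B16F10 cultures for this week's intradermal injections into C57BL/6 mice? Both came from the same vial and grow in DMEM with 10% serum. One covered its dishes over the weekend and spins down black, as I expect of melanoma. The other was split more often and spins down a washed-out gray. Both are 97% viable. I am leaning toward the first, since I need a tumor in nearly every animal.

Use the gray culture, provided it stayed below 80% confluence at every passage. Gray to white is the color you want. Crowded B16F10 cells turn black and dendritic and tend to give smaller tumors or none, yet they remain alive, so viability will not warn you. Discard the black culture and replace it from frozen stock. If you need more cells, use more dishes, and check the color at each spin. This color guide rests on one laboratory's experience, so record pellet shade alongside your tumor sizes to confirm it.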